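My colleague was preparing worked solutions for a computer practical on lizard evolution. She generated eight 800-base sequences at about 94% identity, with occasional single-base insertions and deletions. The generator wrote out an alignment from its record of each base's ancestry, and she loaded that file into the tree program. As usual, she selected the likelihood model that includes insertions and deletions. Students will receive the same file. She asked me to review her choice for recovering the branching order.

Her choice is sound. Indel modeling runs into trouble when a program such as ClustalW has estimated the alignment and pushed unrelated bases into the same column. The model then explains artificial columns with false events, and even at this identity it can end up slightly worse at topology than treating gaps as missing.

Here the columns come directly from the recorded ancestry. No aligner has touched them, so the bases in each column really are homologous. The indels are also one base long, which means that the model will not mistake one long event for many short ones. These gaps are valid evidence, and ignoring them would waste information.

She should keep the indel model, run the maximum-likelihood search, and compare the result with the generating tree as she normally would. A correct alignment improves the odds without guaranteeing the right tree from one dataset. There is no need to add a realignment test, because the students will analyze the very same columns. The worked solutions can go ahead.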